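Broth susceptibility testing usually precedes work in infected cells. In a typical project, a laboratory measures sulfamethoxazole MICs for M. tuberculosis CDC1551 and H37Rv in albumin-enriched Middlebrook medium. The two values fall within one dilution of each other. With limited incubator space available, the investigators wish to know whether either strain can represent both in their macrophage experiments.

Agreement in B12-free medium does not establish agreement inside cells, where B12 appears to be available. The vitamin represses MetE, on which MetH-defective CDC1551 depends for recycling methylfolate. The inferred folate trap makes that strain unusually sensitive to sulfonamides.

Determine both strains' MICs with no supplement, with cyanocobalamin (initially 1 µM), and with cyanocobalamin plus 1 mM L-methionine. Drug-free controls must grow throughout. Divide the unsupplemented MIC by the B12 MIC, expecting a large ratio only for CDC1551. Sensitization despite methionine suggests more than starvation. Carry both strains into macrophages.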